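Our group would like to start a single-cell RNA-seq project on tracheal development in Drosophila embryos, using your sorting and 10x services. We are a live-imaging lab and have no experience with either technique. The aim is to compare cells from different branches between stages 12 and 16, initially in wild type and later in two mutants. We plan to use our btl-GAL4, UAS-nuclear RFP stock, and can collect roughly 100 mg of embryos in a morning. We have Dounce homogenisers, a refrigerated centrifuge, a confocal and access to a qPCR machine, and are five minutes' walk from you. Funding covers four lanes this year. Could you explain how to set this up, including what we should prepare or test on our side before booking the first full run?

We suggest two wild-type lanes first, covering stages 12 to 13 and 14 to 16, with the other two reserved for replicates. Mutants can follow next year, or use those lanes if branches resolve well, and will need a fluorescent balancer to identify homozygotes.

First, confirm on your confocal that RFP is visible at stage 12, as it matures slowly. The driver also labels midline cells. Direct btl reporters label amnioserosa, lateral ectoderm and endoderm too, and your stock might, so image whole embryos at high gain at each stage. These cells can be removed computationally, but take up lane capacity, leaving fewer cells per branch. Age collections at 25°C to roughly 7.5 to 10.5 and 10.5 to 16 hours, fixing some to check staging.

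Next, practise dissociation. Dechorionate 50 to 100 mg in 50% bleach for two to three minutes, rinse, and Dounce in cold Schneider's medium with 10 to 15 loose-pestle strokes. Filter at 40 µm, spin at 500 g for five minutes, and resuspend in PBS with 0.04% BSA. Aim for single cells, over 85% viable, within an hour. Older tracheae may need brief trypsin treatment, with sorted nuclei as the fallback.

Then book a pilot sort, bringing nonfluorescent embryos prepared identically. We would check yield and viability, while you test enrichment over whole embryos by qPCR for trh, sim (midline) and markers of any other labelled tissue. If several rival trh, consider validating another driver or a second label overlapping only in trachea. Book the full run once you can recover about 30,000 live RFP cells, enough to target 5,000 to 10,000 per lane. Meanwhile, assemble branch markers, such as salm and kni, and arrange analysis support.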